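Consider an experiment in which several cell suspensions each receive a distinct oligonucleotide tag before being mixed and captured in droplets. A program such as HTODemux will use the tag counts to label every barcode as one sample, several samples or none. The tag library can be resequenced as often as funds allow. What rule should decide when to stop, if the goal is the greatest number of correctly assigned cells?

Start with capture. A fraction D of recovered droplets holds two cells, about 0.8% per 1,000 cells on standard 10x chips. With sample shares p, partners match with probability Σp², leaving D × (1 − Σp²) visible to tags. Actual rates can be over double this, so it cannot serve as a cutoff.

Sequencing comes afterwards and leaves occupancy untouched. An accurate caller's doublet fraction must therefore settle as reads accumulate. On CellPlex-labelled lung tumour cells, HTODemux and GMM-Demux instead pass an optimum and then condemn increasing numbers of singlets, perhaps mistaking well-sampled background for another tag. Maximum depth is thus no safe default, and other pools need their own test.

That test follows directly. Classify the same barcodes at 1%, 10%, 50% and 100% of reads with your program and with demux_tags or deMULTIplex2, both more trustworthy than hashedDrops or hashSolo. If yours alone fails to plateau, switch, after examining the replacement for missed doublets and surplus unassigned cells, ideally against genotypes.

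Noisy libraries might level off later, so resequence while the final step still improves assignments, and stop once it does not.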